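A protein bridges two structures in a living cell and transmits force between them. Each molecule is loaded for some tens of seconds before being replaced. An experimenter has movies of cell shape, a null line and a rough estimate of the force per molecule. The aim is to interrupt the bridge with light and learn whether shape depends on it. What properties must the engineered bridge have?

Shape reflects how many bridges remain connected, which gives three requirements.

First, the joint must outlast loading in darkness. With a constant rupture rate 1/τ, survival obeys dS/dt = −S/τ, so S = exp(−t/τ). For noncovalent AsLOV2-Zdk2, τ is roughly three minutes at 11 pN and a little over one at 16 pN. A 30-second load therefore leaves about five-sixths or two-thirds intact. A covalent joint is unnecessary, although sustained loads near 20 pN may be too much.

Second, light must actually separate the ends. Tension cannot be assumed to accomplish this for PhoCl or PhoCl2c, which can leave talin functional under hundreds of times the intensity AsLOV2 needs. Other proteins need their own check.

Third, opened joints must stay open. With rebinding rate k and pulse interval Δ, roughly exp(−kΔ) do so. This favors short intervals and slow-rebinding V416L.

Hence, coexpress the protein's halves fused to AsLOV2 V416L and Zdk2, confirm rescue in darkness, and pulse at 458 nm from about 3 mW/cm². Verify separation against a light-insensitive control, imaging at 514 and 561 nm.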